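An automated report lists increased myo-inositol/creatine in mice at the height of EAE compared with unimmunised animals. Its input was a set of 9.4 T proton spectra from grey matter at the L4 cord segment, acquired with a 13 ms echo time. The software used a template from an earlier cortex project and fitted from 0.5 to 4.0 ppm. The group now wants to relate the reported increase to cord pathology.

Taking this report as proof of gliosis could misidentify both the molecule and the biology. To see why, write the local spectrum, after accounting for other signals, as

S = gG + mM + noise,

where G and M are the broadened shapes of glycine and myo-inositol, and g and m are their amounts. If the template lacks G, least squares gives, on average,

apparent m = m + g(G·M)/(M·M).

The dot product G·M measures overlap. It is substantial because cord lines are wider than the roughly 15 Hz separation near 3.56 ppm. Moreover, g is large, approaching twice m in healthy lumbar grey matter on the limited evidence available. Extra glycine thus appears as extra myo-inositol, and is the more plausible explanation here.

To remove that bias, include sequence-matched G and M together. Widen the range to 4.2 ppm, because at 4.06 ppm myo-inositol contributes and glycine does not. Confirm that residuals shrink across 3.45–3.65 ppm. If myo-inositol seldom achieves a Cramér-Rao bound within about 15%, leave its change undetermined. Assess gliosis separately by staining for astrocytes and microglia.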